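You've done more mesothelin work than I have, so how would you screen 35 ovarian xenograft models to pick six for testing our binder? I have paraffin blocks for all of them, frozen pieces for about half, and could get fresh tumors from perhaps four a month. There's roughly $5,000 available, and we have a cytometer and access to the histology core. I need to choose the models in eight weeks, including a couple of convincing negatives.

I'd screen all 35 by immunohistochemistry, then confirm the finalists by flow with your binder. Have the core build a tissue microarray with three 1 mm cores per model and stain it with an established mesothelin clone. Rabbit SP74 avoids the mouse IgG background you can get with 5B2. Include OVCAR-3 and known negative cell pellets, and score membrane intensity and percent positive. If the array would take over two weeks, use whole sections.

By week three, shortlist eight and check whole sections for patchiness, aiming ultimately for two high, two intermediate and two negative models. Book fresh tumors now, since you'll probably get only four or five after the staining results.

Prioritize both negatives and your best positives for flow. The staining clone may recognize a different part of mesothelin, so a blank section alone doesn't establish that your binder's site is absent. Dissociate gently with collagenase, avoid trypsin, exclude dead and mouse cells, and compare your binder with a reference antibody and isotype control. Put OVCAR-3 through the same digestion to check that the epitope survives. Choose negatives with frozen tissue if possible, so human-specific MSLN qPCR can back them up. Frozen sections are also your fallback for testing binding if fresh tumors are late.

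Allow roughly $2,000 for histology, $1,500 for flow and $500 for qPCR, leaving $1,000 for repeats, subject to your core's quote.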